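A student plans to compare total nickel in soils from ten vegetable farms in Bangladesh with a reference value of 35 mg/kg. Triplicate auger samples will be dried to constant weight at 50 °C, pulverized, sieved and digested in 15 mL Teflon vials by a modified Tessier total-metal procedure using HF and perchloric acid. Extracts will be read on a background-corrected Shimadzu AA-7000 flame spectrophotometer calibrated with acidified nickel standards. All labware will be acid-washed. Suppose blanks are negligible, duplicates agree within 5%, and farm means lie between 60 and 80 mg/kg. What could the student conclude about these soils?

Let's ask how wrong the measurement would have to be. To bring 60–80 mg/kg down to 35, we would need readings inflated roughly 1.7- to 2.3-fold. Good duplicates show precision, so we still have to consider systematic bias.

Could the digestion mislead us? HF and perchloric acid attack silicates and organic matter, and nickel is not volatile under these conditions. Any undissolved mineral or transfer loss would lower the result, making the true exceedance larger.

Could something add signal? Negligible blanks argue against contamination from reagents and vials. They miss the grinder, but adding 25 mg/kg of nickel would take roughly 250 mg of stainless steel per kilogram of soil, which is unlikely with ordinary preparation. At the instrument, a typical digest would contain roughly 1 mg/L, comfortably measurable by flame absorption. Background correction handles most nonspecific absorbance, and remaining matrix effects might plausibly shift results by 10–20%, far short of doubling them. A certified reference soil would document the accuracy.

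We can therefore conclude that mean total nickel in the sampled soils exceeds the 35 mg/kg reference at all ten farms, by about twofold. That does not by itself identify pollution or establish a food risk, because alluvial sediments can be naturally rich in nickel and a total digest includes mineral-bound metal that roots cannot reach. Those questions would need local background soils, extractable nickel and measurements in the vegetables.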